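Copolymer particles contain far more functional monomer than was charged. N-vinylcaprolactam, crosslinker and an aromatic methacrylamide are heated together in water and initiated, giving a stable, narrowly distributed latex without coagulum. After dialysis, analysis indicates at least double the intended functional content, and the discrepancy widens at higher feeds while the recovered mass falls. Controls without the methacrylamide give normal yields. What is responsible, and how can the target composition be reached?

The likeliest cause is that N-vinylcaprolactam is being excluded from the particles. The methacrylamide is consumed preferentially, and its relatively stable radical adds vinylcaprolactam slowly. Aromatic groups near the backbone may also make the chains too hydrophobic for vinylcaprolactam to join, though this is unproven. Dialysis then removes unreacted vinylcaprolactam and short oligomers, leaving less polymer with a higher functional content. High feeds can give uniform particles of nearly pure comonomer.

Check by multiplying recovered mass by functional weight fraction. A result at or below the mass charged fits this explanation, whereas a higher one points to an assay error. Proton NMR of the crude latex will distinguish leftover monomer, with its vinyl signals, from losses as soluble polymer.

To approach the target, switch to semi-batch addition. Initiate the vinylcaprolactam with part of the crosslinker at about 70 °C. At the first turbidity, feed the degassed methacrylamide and remaining crosslinker over 60 to 120 minutes, using some reserved vinylcaprolactam or minimal ethanol to help dissolve them. Continue for at least four hours, adding more initiator if conversion stalls. Keep the pH near neutral or slightly above, since vinylcaprolactam hydrolyses in acid, a particular risk with unbuffered persulfate. Some enrichment may remain, so remeasure the composition. If it is still too high, try a methacrylate with a longer spacer to the aromatic group.

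If feeding is impractical, add several small portions, or lower the charge and calibrate against measured composition, accepting the reduced yield. Delayed addition can place more functional groups near the surface, so recheck the size, shape and transition temperature. An unchanged size between 20 and 50 °C suggests little vinylcaprolactam was incorporated.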